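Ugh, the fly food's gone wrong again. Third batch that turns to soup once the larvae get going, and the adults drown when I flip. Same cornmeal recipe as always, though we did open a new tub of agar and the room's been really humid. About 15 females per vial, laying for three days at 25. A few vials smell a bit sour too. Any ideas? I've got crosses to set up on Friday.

My best bet is the new agar. Gel strength varies between products and lots, so the same weight can give food that looks set but collapses once larvae churn it. For Friday, use a tub that you know works, or increase the new agar by about a quarter, for example from 8 to 10 g per litre. Make sure it boils for several minutes to dissolve fully, and add acid and Tegosept only once the food has cooled to about 60°C, because heating agar with acid weakens it.

Crowding and humidity are probably making it worse. Fifteen females laying for three days can liquefy even decent food, so drop to five to eight and flip every two days. Let fresh vials dry overnight under fly-proof cloth, somewhere less humid, before plugging them, and aim for about 60% humidity in the incubator.

The sour smell suggests bacteria or wild yeast. With only a few vials affected, that is more likely a result of wet food than the cause. Discard those vials and check that the preservatives are going in at full strength. If you see slime, or the smell follows particular stocks, flip those adults onto fresh food daily for three or four days before using them.

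To sort it out before Friday, cook small batches today with the new agar at 1, 1.25 and 1.5 times the usual amount, plus one with old or borrowed agar. Tomorrow, press each surface and tap the vials upside down. If the new agar is softer at the usual amount, use whichever concentration matches the control. If they're equally firm, concentrate on crowding and drying. Should nothing set well, borrow a tray of food or use instant medium.

Meanwhile, push a folded strip of filter paper into the soupy vials, and let the adults climb up into a fresh vial held above instead of banging them down. That should save the parents you need for your crosses.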